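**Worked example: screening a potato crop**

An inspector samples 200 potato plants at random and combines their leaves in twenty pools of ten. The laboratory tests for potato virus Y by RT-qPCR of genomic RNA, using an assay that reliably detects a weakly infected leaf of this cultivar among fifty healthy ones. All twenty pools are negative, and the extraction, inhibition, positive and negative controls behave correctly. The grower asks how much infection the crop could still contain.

Negative pools can be counted as negative plants when one infected member would reliably have been detected. That condition can fail in small RNA sequencing, where signal depends on host silencing as well as virus abundance. There, even a fully infected pool can look empty, and a strong library provides no detection limit for another.

This laboratory amplifies the viral genome directly, so detection does not require the plant to produce small RNAs. Its sensitivity also covers weak infections at five times the dilution used. The ordinary calculation therefore applies, with no need to retest individual leaves.

Score the sample as 0 infected among 200. If prevalence is p, the probability of drawing no infected plants is (1 − p)^200. Setting this to 0.05 gives the one-sided 95% upper limit:

p = 1 − 0.05^(1/200) ≈ 0.015.

The inspector reports that potato virus Y was not detected, with an upper confidence limit of about 1.5% for prevalence at the time of sampling.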